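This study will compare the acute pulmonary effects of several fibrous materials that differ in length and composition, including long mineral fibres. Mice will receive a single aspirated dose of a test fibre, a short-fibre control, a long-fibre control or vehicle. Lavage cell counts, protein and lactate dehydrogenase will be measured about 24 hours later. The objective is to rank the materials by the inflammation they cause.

The ranking will rest jointly on lavage granulocytes and on histology from unlavaged animals allocated before dosing, with identical doses and timing. Counts alone can misorder long mineral fibres, possibly because congested regions contribute few cells. Lavage protein and lactate dehydrogenase can miss the same damage and will not serve as confirmation.

Granulocytes will be calculated as total cells multiplied by the granulocyte fraction. A blinded reader will score every lobe on a predefined scale for infiltrates, early granulomas and interstitial thickening, including around vessels and bronchioles. Fibre number will be reported beside dose mass.

Concordant readouts will determine the order. A material with severe lesions and a modest count will be listed as tied or unresolved, with both values shown and the count flagged as a probable underestimate. Classification as weakly inflammatory will require two low readouts.

If the long-fibre control responds only in tissue, the lavage ranking will be considered unreliable. Fluid recovery will be reviewed in discordant groups. Because the evidence for this bias is sparse and its size unknown, no correction factor will be applied.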